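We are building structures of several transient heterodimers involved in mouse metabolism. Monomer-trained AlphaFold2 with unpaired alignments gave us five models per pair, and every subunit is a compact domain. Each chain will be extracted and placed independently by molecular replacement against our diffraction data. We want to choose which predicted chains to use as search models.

Sorting by pLDDT is usual, and it falls short when judging docking, because well-folded chains can be wrongly arranged. Interface energy after constrained relaxation can do better there, although mixed reports warrant checking it on solved complexes.

A dimer prediction consists of two folds and their relative placement. Extracting the chains discards that placement, which your diffraction data will supply. Only fold accuracy remains, and pLDDT estimates it. Therefore, choose each chain by its mean pLDDT, trim uncertain segments, and run molecular replacement as usual.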